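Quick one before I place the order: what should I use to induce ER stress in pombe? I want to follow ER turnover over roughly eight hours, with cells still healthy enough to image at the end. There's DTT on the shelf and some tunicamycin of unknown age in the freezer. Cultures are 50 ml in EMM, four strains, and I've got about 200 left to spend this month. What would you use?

Use the DTT. It's an established inducer of ER-phagy in pombe, and 10 mM takes only 77 mg per 50 ml culture. Make a fresh 1 M stock on the day, as it oxidizes in solution.

First try 2, 5 and 10 mM on small log-phase wild-type cultures in EMM, sampling at 0, 4 and 8 hours alongside an untreated control. Take the lowest dose giving clear delivery of your ER reporter to vacuoles with healthy-looking cells, and check that your sickest strain tolerates it. Judge that by imaging, since DTT may inhibit vacuolar proteolysis and make free GFP blots underestimate delivery. Blots are still fine for comparing strains at one dose, provided their proteolysis is similar. Keep flask size and shaking consistent, since aeration affects how long DTT lasts.

I'd only order fresh tunicamycin if you need to confirm the result with a different mechanism. Your old stock may do if it still induces a glycoprotein band shift at around 1 to 2 µg/ml.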